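Rescue assays are meant to show whether the chaperone TAPBPR can help MHC-I immune proteins reach the cell surface. A mutant unable to bind folded MHC-I ought to mark the baseline. When overexpressed it rescues anyway, probably by helping immature molecules, so defective variants can pass as functional.

Pulse-chase experiments also need a baseline. Trypanosomes are fed radioactive amino acids briefly, then flooded with unlabelled medium. Some lines go on making labelled protein, possibly from a leftover pool, which conceals early transport. By different routes, both methods credit an intervention with a completeness that it lacks.

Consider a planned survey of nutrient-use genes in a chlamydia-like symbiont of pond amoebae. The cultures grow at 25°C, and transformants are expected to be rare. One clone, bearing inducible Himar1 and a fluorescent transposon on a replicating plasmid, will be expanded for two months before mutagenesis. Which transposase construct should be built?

Here too, success rests on something being inert, and a long wait gives a faint activity time to add up. The uninduced transposase takes the place of the mutant chaperone or the diluted label. Its effect, though, would be to remove cells by destroying donors or interrupting essential genes, which no baseline correction could repair. The symbiont might be dismissed as unable to maintain plasmids. Hyperactive C9 can fail in Chlamydia, probably for this reason, but in a relative that remains a suspicion.

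The aim is to find the most active enzyme that this host can carry for two months. Build C9 and, in parallel, the intermediate E137K under combined promoter and riboswitch control, which works in Chlamydia. Passage both under selection beside empty vector for the full period. Keep C9 if it holds steady. If it fails or declines while transposon-only and transposase-only controls thrive, proceed with E137K, provided that it persists, and confirm new chromosomal junctions after induction.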